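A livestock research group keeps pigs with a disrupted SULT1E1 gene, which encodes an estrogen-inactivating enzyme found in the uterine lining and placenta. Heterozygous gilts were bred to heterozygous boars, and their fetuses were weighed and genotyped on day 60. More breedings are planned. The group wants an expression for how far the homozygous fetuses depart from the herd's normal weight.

Let normal weight be N. Carrier parents and mutant neighbors may shift every fetus by S, while being null adds G. Wild-type siblings then average N + S, and nulls average N + S + G. Subtracting leaves G, however large S is.

To measure N, breed matched wild-type gilts to wild-type boars from that herd concurrently. Then S is the wild-type sibling mean minus N, and the departure sought is S + G. Count gilts as replicates. Whether S matters in pigs is uncertain, and this comparison tests it.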